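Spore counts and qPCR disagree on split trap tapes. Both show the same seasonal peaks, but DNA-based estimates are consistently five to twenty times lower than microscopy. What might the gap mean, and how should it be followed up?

A consistent gap with matching peaks suggests a recovery or calibration bias. I'd check these in order:

- Incomplete lysis or extraction loss is likeliest. Extract known spore numbers with and without coated tape. Poor recovery from both calls for harder bead-beating or another kit, while loss only with tape implicates the adhesive or its removal. If you extract dried acetone or ethanol washings, which can lose the signal from adhesive film, try bead-beating the tape itself. Greased tapes may differ, so check with spikes.
- The conversion may assume too many rDNA copies per spore. Calibrate against counted spores, and linearise plasmid standards.
- Inhibition is quickest to test. A tenfold dilution should add about 3.3 cycles, so dilute or clean up if it adds much less.
- Microscopy may include lookalikes that the primers miss, so compare taxonomic coverage.

Check the tape area and air volume scaling too. If the gap persists, report the two as separate measures of the same seasonal trend.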